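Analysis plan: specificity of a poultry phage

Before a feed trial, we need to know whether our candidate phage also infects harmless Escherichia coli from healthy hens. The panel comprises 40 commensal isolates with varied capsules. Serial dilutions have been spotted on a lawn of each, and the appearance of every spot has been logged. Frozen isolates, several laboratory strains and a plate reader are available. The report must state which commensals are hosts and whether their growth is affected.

The primary outcome will be production of new phage. Individual plaques already establish this. An intact lawn or a plaqueless clear zone leaves the question open, and scoring either as negative could overstate specificity. Broth replication despite negative lawns is known in Acinetobacter baumannii, but the evidence is narrow and its cause unproven, so we will measure its frequency in our own panel.

1. We will first select an indicator that gives distinct, countable plaques, trying laboratory and capsule-deficient strains. Every negative conclusion depends on this choice.
2. Each undecided commensal will be grown overnight, diluted a hundredfold into 6 ml LB, and dosed to approximately 10^4 PFU/ml. Three replicates will be shaken at 37°C.
3. Parallel flasks will contain phage with an established host, phage with no cells, and each commensal with no phage. These check phage activity, residual inoculum, and interference from prophages or colicins, respectively.
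4. Incubation will last three days, with a hundredfold dilution into new broth between days. At the close of each day, before any dilution, we will filter a sample and titre it on the indicator.
5. The ceiling for leftover inoculum is P0/100^k, where P0 is the initial titre and k is the number of dilutions. It ends near 1 PFU/ml, beneath the 200 PFU/ml that a 5 µl drop can reveal.
6. Given valid controls, sustained counts far above that ceiling will mark an isolate as a host in liquid. If phage vanishes while the established host amplifies it, we will report that no infection was detected. Increases seen late or in a lone flask will be rerun from the starting stock, in case a mutant arose.

The secondary outcome will be OD600 with and without phage at one PFU per cell. We will inspect wells and discard readings once aggregates form. Normal growth will never overrule evidence of replication, and lawn, liquid and growth findings will each be tabulated separately.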